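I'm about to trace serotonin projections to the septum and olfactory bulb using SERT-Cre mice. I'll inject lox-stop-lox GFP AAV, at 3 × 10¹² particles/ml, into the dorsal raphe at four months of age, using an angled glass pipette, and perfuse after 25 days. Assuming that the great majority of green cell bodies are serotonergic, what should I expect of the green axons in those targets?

Best answer: The familiar objection to SERT-Cre is that other neurons express the serotonin transporter early in life, but your reporter arrives months after that has ended.

What catches my eye is that specificity depends on keeping something inhibited in a large crowd of bystanders. Inhibition is usually partial, and many small remainders make a measurable total. Cultured cells given the actin-branching inhibitor CK-666, for example, keep abundant branches in normal medium, possibly because serum counteracts the drug, though the dish is labeled "inhibited".

Your inhibitor is the stop cassette, and there are about two non-serotonergic bystanders for every serotonin neuron. Most leak shows up in glia and local neurons, but some reaches cells with long axons. Count everything green and you will overestimate the projection, perhaps including a patch supplied by other neurons.

Expect mostly serotonin fibers, with something like 1–10% of ascending axons being non-serotonergic, depending on the mouse. Your cell body check won't say which they are or where they end, and FLEX leaks as well. Stain both targets for GFP (1:1,000), SERT (1:5,000) and serotonin (1:5,000), giving the primaries 48 hours at 4°C. Because unrelated axons cross by chance, map a field only when SERT or serotonin follows the green fibers through several confocal planes.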